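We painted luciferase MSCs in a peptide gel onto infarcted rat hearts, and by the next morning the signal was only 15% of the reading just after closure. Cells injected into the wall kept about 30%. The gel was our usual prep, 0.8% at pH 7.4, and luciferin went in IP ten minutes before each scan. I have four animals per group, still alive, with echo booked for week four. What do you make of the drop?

Much of the drop is probably real cell loss, most likely from gel sliding off the heart, but 15% versus 30% doesn't yet show that painting is worse. Large first-day losses are common with either route, and four per group is few.

If your peptide is RADA16 (PuraMatrix), I'd first suspect bringing it to pH 7.4 beforehand. That forms clumps and can kill MSCs within minutes. Sonicating them spares the cells, but the milky product can leave the heart within an hour, probably because it needs to finish assembling in place. The next possibility is death in place, from preparation stress or hypoxia. Finally, IP luciferin may reach an avascular coat slowly, and chest air, fluid and anesthesia make the postoperative baseline unreliable.

Rescan now, every five minutes for about 40 minutes, and compare peaks. A late, higher peak in the gel group suggests delayed substrate delivery, while signal spread around the chest suggests shedding. Repeat on days three and seven. Keep the echo and collect histology afterward, since MSCs can help without persisting.

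In two or three extra rats, apply labeled cells and examine the heart and chest fluid at one and 24 hours. Keep some of the same gel in culture for live/dead staining, to check whether the prep itself kills.

For future RADA16 coats, mix cells in HBSS 1:1 with unneutralized 1.6% peptide in 10% sucrose just before use, and paint thinly onto blotted epicardium. MSCs tolerate the resulting pH of 4 to 5 for about an hour. Fibrin is the fallback.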